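A microbiologist would naturally assume that inhibiting a sulfide-making enzyme gives less hydrogen sulfide. I read today that aminooxyacetate can give more, probably because it also stops related enzymes that use sulfide up. Comparing the drug with gene deletions helps to reveal which enzymes matter.

Then I read about streptomycin, used to halt photosystem repair in leaves. It also slows the clearance of zeaxanthin, a protective pigment, though the enzyme responsible is made beyond the drug's reach. Possibly that enzyme responds to stalled repair. The mechanisms differ, but in both cases the outcome reflects more than the process someone meant to block.

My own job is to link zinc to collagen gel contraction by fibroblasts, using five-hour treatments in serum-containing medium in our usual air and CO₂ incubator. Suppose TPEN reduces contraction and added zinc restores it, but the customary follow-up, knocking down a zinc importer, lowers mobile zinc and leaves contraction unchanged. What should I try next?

A drug disagreeing with genetics would make me ask what else the drug touches. TPEN stands where aminooxyacetate stood, and copper is my candidate for the overlooked target. If contraction needs copper, I could waste months on more zinc transporters. As with the pigment, I should examine the second process directly, although here the interference is direct binding and I can imitate it with another reagent.

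The particular chemistry is that oxygen allows TPEN to rob even strong Cu(I) ligands, by trapping the metal as Cu(II). Zinc shuts down that capture too, so my rescue would never have identified the metal. Next I would run vehicle, TPEN, 10 µM PSP-2, and PSP-2 with equimolar Cu(I) together for five hours. PSP-2 is permeant and Cu(I)-selective, and should roughly halve copper. I would check viability and measure the metals. Weak contraction with free PSP-2, lost on loading, would implicate copper. No effect despite copper depletion would send me towards manganese and iron.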